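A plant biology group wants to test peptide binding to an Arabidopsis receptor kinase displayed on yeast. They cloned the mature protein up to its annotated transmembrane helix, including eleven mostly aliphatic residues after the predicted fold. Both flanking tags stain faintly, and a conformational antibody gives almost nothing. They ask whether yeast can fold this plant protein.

Tag signal counts surface molecules, while antibody signal reflects that count multiplied by the fraction folded. An exposed hydrophobic tail can depress both factors, probably through aggregation and retention, even when the domain itself could fold. These data therefore cannot answer the question until the tail is removed. Delete the eleven residues, sparing structural cysteines and needed epitopes, and compare versions in three independent inductions. Divide each geometric mean by the trimmed value. Ratios well below one implicate the boundary. Precedent rests on one mammalian protein, so this test is necessary.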